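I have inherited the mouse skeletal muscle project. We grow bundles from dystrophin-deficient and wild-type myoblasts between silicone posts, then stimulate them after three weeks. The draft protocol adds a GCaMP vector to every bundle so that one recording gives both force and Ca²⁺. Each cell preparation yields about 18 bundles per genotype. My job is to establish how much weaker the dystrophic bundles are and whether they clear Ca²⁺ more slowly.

The usual approach is to match sensor expression and trust its effects to cancel. But GCaMP binds Ca²⁺ for the whole three weeks. That could protect bundles suffering Ca²⁺-driven damage while weakening healthy ones, and more replicates would only make the wrong gap more precise. The evidence is narrow and comes from phospholamban-mutant heart tissue. My bundles might show no bias or the opposite one, so I need to test the sensor as a treatment.

First, I will split each preparation into six untransduced, six empty-vector and six sensor bundles per genotype, match viral doses, and repeat with independent preparations.

Second, I will measure post deflection at the same age, stimulation rate and bath Ca²⁺. Each arm gives R = mean dystrophic force / mean wild-type force. The answer I owe the group is 1 − R from untransduced bundles.

Third, I will compare empty-vector with untransduced bundles for transduction effects, then calculate I = R(sensor) / R(empty vector). I will fit log force with genotype, vector, their interaction and preparation, and exponentiate the interaction's confidence limits. Values above one indicate masking. I can pool arms, or drop the extras later, only if the interval excludes a distortion that would matter.

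Fourth, I will plot absolute forces, since healthier mutants and weaker controls both narrow the gap.

Fifth, I will record Ca²⁺ in the sensor bundles, remembering that they may be partly rescued, and cross-check sensor-free myotubes briefly loaded with Fura-2. The dye also buffers, but avoids weeks of exposure. I will include time to 80% decay, which can lengthen even when amplitude and decay constant do not change.

Finally, if I see rescue, I will try an unrelated buffer such as parvalbumin, verify where it localizes, and measure phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts for signs of eased stress.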